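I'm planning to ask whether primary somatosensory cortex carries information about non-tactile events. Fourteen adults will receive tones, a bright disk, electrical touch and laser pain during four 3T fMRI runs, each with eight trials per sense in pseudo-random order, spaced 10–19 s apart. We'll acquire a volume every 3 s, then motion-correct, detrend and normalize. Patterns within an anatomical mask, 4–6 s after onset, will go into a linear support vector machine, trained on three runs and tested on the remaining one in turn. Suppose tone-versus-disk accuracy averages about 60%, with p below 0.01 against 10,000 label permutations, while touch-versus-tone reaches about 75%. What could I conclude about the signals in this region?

Tone versus disk is the informative comparison, because neither stimulus is tactile. Touch versus tone could be decoded even if the region responded only to touch, so its 75% serves mainly as a positive control.

One possible concern is carry-over from preceding touch or pain trials. At the sampling time, the previous stimulus is 14–25 s old, leaving mostly a small undershoot. To produce 60% accuracy, that residue would have to predict the next stimulus consistently across runs, which is unlikely with separately shuffled orders. Leaving out whole runs also prevents neighbouring trials from leaking between training and testing.

A more substantial issue is what the classifier uses. A tone and a disk may differ in arousal or orienting, and even a small, consistent difference in overall response could yield 60%. That would still be information about the events, but it need not be a spatial code for modality, and part could be systemic vascular signal. Comparing the result with decoding from the regional mean, and from white matter or ventricles, would help separate these readings.

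The supported conclusion is that BOLD signals in the somatosensory mask carry modest but reliable information distinguishing these two non-tactile stimuli, generalizing across runs. An identical, indiscriminate response to both cannot explain the result. It does not by itself establish that local neurons represent auditory or visual content, or that the region contributes to hearing or seeing.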